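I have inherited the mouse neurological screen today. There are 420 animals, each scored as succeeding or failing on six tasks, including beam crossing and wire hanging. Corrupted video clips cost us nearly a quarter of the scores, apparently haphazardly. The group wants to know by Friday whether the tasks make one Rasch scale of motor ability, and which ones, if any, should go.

A mouse that will probably succeed still sometimes fails, and the model counts on those surprises. If I give each lost clip the likeliest result for that mouse and task, I create scores with no surprises at all. Re-estimating won't wash that out. Q1 could easily reject a perfectly good battery, however haphazard the corruption was.

So I'll fit the surviving scores by marginal maximum likelihood. That can still reject slightly too often, so I'll also check fit in the mice with all six clips.

If anyone needs filled rows, I'll toss a weighted coin for each gap, with success probability 1/(1 + exp(task difficulty − mouse ability)). I'll only do that for animals with four or more scores, leaving the others as recorded. The difficulties I quote will come from my first fit.

I have little evidence on how large these effects are for our battery. Before recommending cuts, I'll generate cohorts from the model, erase a quarter of the scores, first randomly and then mostly in weaker mice, and see how much more often my analysis rejects than with nothing erased.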